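In flow cytometry, a tube lacking certain antibodies is meant to show where background ends. But mast cells in marrow cultures bind antibodies nonspecifically, probably through their granules, and get miscounted as other lineages. Matched irrelevant antibodies expose this.

In fly neurons, a gene-silencing RNA hairpin can activate the energy sensor AMPK even without a target, possibly by engaging the silencing machinery. Hairpin-free controls make this look gene-specific. Both controls remove too much.

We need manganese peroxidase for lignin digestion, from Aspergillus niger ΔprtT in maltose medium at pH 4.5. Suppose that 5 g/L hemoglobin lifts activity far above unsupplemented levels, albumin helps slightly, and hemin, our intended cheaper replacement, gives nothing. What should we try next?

Again a whole agent is being judged for one feature, which inherits whatever the rest does.

| Agent | Credited feature | Also supplied |
|---|---|---|
| Antibody | Specificity | Bindable protein |
| Hairpin | Target sequence | Hairpin RNA that may engage the silencing machinery |
| Hemoglobin | Heme | Bulk protein |

Chasing better heme delivery could therefore be wasted effort. Unlike a matched antibody, though, albumin is a poor substitute, giving little of the gain that other proteins can.

Try 5 g/L soy protein and 7.5 g/L skim milk, from autoclaved stocks. These heme-free supplements can reproduce hemoglobin's boost even in ΔprtT. Findings vary between laboratories, so compare them with hemoglobin at matched protein doses for four days, and retest hemin freshly prepared. If either protein keeps up, adopt it.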